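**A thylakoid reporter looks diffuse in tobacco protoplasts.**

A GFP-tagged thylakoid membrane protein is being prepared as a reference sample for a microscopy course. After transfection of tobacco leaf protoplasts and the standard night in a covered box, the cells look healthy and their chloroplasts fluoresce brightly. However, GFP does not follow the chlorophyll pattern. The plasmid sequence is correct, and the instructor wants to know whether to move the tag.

Test illumination before recloning. Without light, an imported protein can be left in the stroma because thylakoid delivery stalls. Repeat the transfection and compare lit and covered dishes in W5 after 12 hours at 22 °C, using growth lighting during the donor plants' daytime. Adopt the lit condition if the reporter moves onto chlorophyll while a soluble stromal marker remains separate. Five hours of light may also rescue today's cells, though that is less certain. The effect is known from a single Arabidopsis protein, so let your two dishes decide for tobacco.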